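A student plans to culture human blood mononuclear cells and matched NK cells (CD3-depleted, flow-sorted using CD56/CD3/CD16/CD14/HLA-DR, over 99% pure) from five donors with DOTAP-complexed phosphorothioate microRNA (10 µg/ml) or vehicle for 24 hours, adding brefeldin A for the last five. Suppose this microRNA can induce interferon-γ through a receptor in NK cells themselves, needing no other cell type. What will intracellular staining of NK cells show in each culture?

The sorting panel includes an antibody to CD16, an activating receptor whose cross-linking can make NK cells produce interferon-γ. Could the sort itself create or hide a response? To create one, it would have to affect only the microRNA wells, but the vehicle wells contain the same sorted cells. To hide one, it would have to drive the cells close to maximal output or leave them unresponsive. Brief, cold staining with soluble antibody is a weak stimulus compared with deliberate cross-linking, and cytokine is trapped only from 19 to 24 hours, when any early burst should largely have faded. At most, it might shift the background or the size of the response somewhat.

**NK cells should therefore show more interferon-γ staining with microRNA than with vehicle in both cultures.** The receptor is in the NK cells and no partner cell is required, so removing monocytes, dendritic cells and T cells leaves the pathway intact. In either culture, DOTAP delivers the RNA, the phosphorothioate backbone slows its degradation, and brefeldin A retains newly made cytokine inside the cells that produce it.

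Within the live CD3-negative, CD56-positive gate, expect few positive cells with vehicle and a larger positive subset with microRNA. The percentage will vary among the five donors, so each should be compared with that donor's own vehicle control.

The two responses need not be equal. Accessory cells in the mixed culture may amplify production by supplying IL-12, IL-18 or type I interferon, although they also take up some of the complexes. A response there alone could thus be direct or indirect. Its persistence in NK cells of over 99% purity is what supports direct action, since a response that depended on other cells would be largely lost after sorting.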